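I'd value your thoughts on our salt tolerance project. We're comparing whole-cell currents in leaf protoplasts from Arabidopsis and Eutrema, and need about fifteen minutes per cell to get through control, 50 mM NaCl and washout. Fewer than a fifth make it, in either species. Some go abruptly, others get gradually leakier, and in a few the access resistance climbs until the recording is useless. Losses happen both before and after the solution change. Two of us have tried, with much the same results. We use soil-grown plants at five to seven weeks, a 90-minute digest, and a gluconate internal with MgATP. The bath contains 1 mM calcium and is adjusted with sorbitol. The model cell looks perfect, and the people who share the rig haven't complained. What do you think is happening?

My best bet is fragile protoplasts with marginal seals, since failures span species, operators and solutions. Rising access resistance is probably separate, from membrane resealing in the tip. I'd try these in order:

1. Seal in 5 to 10 mM calcium, returning to 1 mM before the control recording because calcium blocks sodium entry.
2. Measure osmolalities. Swelling after break-in calls for more bath sorbitol, and 50 mM NaCl should replace roughly 90 mM sorbitol.
3. Digest young leaves for 45 to 60 minutes, keep cells on ice and use them within four hours.
4. If the leaky cells open before a gigaseal forms, try holding at a 0 mV command. Negative holding can make such Arabidopsis cells progressively leakier, though Eutrema may differ.
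5. For climbing access, use wider tips and gentle suction.

First, hold five cells for fifteen minutes without perfusion. If they survive, slow your flow. If nothing helps, compare control and NaCl in separate cells.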